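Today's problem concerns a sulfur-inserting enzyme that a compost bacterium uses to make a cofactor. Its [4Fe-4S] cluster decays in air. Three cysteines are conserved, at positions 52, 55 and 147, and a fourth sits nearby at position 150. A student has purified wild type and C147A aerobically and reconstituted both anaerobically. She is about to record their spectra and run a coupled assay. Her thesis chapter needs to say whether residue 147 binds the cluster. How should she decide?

A quick verdict could reject a real ligand. If she sees a brown, active variant, she will be tempted to write that Cys147 is uninvolved. Yet a site missing one ligand can show nearly full absorbance and roughly two-thirds of normal activity after reconstitution, probably because excess iron and sulfide refill it when oxygen is absent.

So what should she do? First, she makes all three singles, the three pairwise doubles and the triple. Her argument will rest on progressive loss across that series, with the triple as her candidate cluster-free control. She checks folding too, since an unfolded protein tells her little about ligands.

Second, and this is the measurement she skipped, she records spectra immediately after purification, with equal air exposure. She divides each variant's A410/A280 by that of wild type. A single variant that later looks normal may hold only about half as much cluster at this stage.

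Third, she reconstitutes every protein the same way, desalts, and scans again at matched concentrations. The triple goes through this too, to reveal nonspecific absorbance. Color cannot identify a cluster, so she adds EPR and iron and sulfide analysis.

Fourth, she assays equal amounts of protein and plots them on one axis, with enough replicates to see a 30% decrease. She loads more variant only if a pilot shows little signal. She also varies enzyme and time, because coupled assays can squeeze differences together.

Fifth, remember Cys150? She replaces it alone and together with Cys147. A sharp additional loss in the pair suggests that it stands in for its neighbor, while a small one argues against that.

Keep the limits in mind. Support for this behavior is thin, and many enzymes are inactivated by one substitution, which is why she measures both stages herself. Even a lively reconstituted variant may fail inside the bacterium.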